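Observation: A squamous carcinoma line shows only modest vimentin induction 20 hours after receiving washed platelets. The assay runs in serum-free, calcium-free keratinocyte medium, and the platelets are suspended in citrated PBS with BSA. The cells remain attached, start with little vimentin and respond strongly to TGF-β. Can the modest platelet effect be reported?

The medium is calcium-free, which removes one reason to doubt a weak response. In a medium such as DMEM, millimolar calcium can dampen induction, probably by allowing platelets to activate before contact, and a titrated dose of EGTA may help. Here there is essentially no calcium to chelate, so leave EGTA out. Normalize vimentin to stable reference genes, compare it with matched buffer wells across independent platelet preparations, and report a modest response under these culture conditions, alongside the TGF-β control.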